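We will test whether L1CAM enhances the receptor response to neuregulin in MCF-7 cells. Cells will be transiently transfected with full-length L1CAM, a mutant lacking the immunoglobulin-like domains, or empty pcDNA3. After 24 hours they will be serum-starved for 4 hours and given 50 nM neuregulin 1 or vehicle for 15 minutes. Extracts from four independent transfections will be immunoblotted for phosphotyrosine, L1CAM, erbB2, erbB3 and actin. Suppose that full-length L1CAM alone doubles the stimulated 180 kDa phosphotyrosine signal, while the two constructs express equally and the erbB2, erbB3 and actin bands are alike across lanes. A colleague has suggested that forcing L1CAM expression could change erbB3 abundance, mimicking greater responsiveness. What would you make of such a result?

If the conclusion proved wrong despite those controls, one explanation would be that the erbB3 blot missed a rise confined to the transfected cells. Untransfected cells do dilute such a change, but they dilute the phosphotyrosine change in the same lysate too. For abundance alone to double the signal, you would expect something approaching a doubling of total erbB3, which an unsaturated blot should show across four transfections. With erbB2 and erbB3 both unchanged, your colleague's explanation is unlikely.

What total blots cannot see is receptor location. L1CAM could hold more receptor at the surface, or the deletion mutant could express well but fail to get there. The first is plausible, but would be a mechanism of enhancement. The second would only weaken the claim that the immunoglobulin-like domains act directly, and surface biotinylation would check both.

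The band could also contain another phosphoprotein, but a neuregulin-induced signal at 180 kDa in MCF-7 cells is very likely to be mainly erbB3 and erbB2. An unrelated protein would have to contribute as much as the receptors themselves to explain the doubling.

I would take the result as good evidence that full-length L1CAM enhances neuregulin-stimulated receptor phosphorylation without increasing total receptor, and that deleting the immunoglobulin-like domains abolishes this effect. Express the response relative to each construct's vehicle lane. Since 50 nM is probably saturating, describe it as a roughly twofold larger response at 15 minutes. A claim of greater sensitivity to low neuregulin concentrations would need a dose-response curve.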